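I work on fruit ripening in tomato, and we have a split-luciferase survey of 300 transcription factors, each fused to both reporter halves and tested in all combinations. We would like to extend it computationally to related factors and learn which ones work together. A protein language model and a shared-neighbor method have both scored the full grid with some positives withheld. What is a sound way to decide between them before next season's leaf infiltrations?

The usual approach ranks the entire grid and counts withheld positives near the top, but this blends an easy task with a hard one. Many transcription factors homodimerize, and self-pairs are generally positive far more often than mixed pairs. A model that favors them can excel on withheld data, and again in leaves, without revealing which factors cooperate.

Tally the self-pairs among each method's best predictions and hits. Also calculate your two base rates: homodimers divided by 300, and heterodimers divided by 44,850, the number of unordered mixed pairs. Their ratio estimates the reward for merely guessing self-pairs.

Now strike self-pairs and training pairs from both rankings, and homodimers from the withheld positives. Refill the lists to equal length and recalculate precision and precision-recall area. Check whether the surviving hits crowd into a few highly connected families. Judge homodimer prediction apart, against self-pairs chosen randomly or by number of training interactions.

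Neither model type is bound to have this bias, and only rescoring shows its size. Infiltrate pairs from whichever method wins on heterodimers.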